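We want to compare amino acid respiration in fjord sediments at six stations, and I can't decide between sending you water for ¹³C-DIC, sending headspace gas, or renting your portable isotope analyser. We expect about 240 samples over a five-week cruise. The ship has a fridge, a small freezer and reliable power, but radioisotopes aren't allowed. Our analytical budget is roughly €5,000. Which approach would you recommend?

I'd send filtered water for ¹³C-DIC. At seawater pH nearly all the respired label stays dissolved, the shipboard work is simple, and all six stations get measured against the same standards. Your budget allows about €21 per sample, so get a quote covering both concentration and isotope ratio, and reserve roughly €800 for label, vials and freight.

I would run it like this:

- Use one batch of ¹³C amino acids at the same dose everywhere, starting around 10 µM, and incubate in the dark near bottom-water temperature. This gives comparable potential rates.
- Allocate 40 samples per station, for example five replicate cores or slurries at 0, 2, 4, 8, 12 and 24 hours, plus ten for unlabelled controls, killed controls and storage duplicates. Calculate rates from the early, linear part.
- Filter immediately through 0.2 µm into 12 ml Exetainers, or an agreed smaller size, leaving no bubble. Poison alone may leave cells that respire leftover label in storage.
- Add preservative for the long storage, typically 10 µl of saturated mercuric chloride per vial, if the ship and analytical lab accept it. Refrigerate, and never freeze these vials.
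- Freeze a separate, unpoisoned 2 ml at every time point. If time zeros are enriched or duplicates disagree, measure the remaining labelled amino acids in these, and reject vials with clearly more excess ¹³C than substrate loss can explain.

Headspace gas is the better choice if mercury is prohibited or fridge space runs out. Inject 1 ml of filtered water into a helium-flushed Exetainer preloaded with phosphoric acid, which stops activity and converts the DIC to CO₂. Leakage is then the main risk, so prepare standards on board and store them alongside. Avoid relying on unacidified incubation headspace, since its share of the label depends strongly on pH.

Renting makes sense only if you need results at sea to adjust doses or timings, and someone has time to run the analyser. Five weeks plus transit could take much of your budget, and you would still want backup vials.

Before sailing, send a dozen pilot samples from local mud to check that the enrichment is measurable and within the calibrated range. No mercury dose is guaranteed, so include poisoned filtrate with added label, run immediately and after the full storage time. If enrichment rises, use the acid vials. Pack 20% spare vials and twice the filters you expect to use.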